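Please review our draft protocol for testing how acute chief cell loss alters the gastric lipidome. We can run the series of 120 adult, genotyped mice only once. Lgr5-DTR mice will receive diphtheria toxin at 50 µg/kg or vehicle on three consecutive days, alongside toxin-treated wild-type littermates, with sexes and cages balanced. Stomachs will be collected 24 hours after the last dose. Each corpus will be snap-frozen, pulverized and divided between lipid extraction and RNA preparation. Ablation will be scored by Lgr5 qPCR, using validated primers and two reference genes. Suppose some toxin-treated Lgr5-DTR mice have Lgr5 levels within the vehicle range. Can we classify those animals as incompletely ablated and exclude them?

We want Lgr5 expression to tell us how many of the targeted chief cells survived. That works only if expression per cell, and the tissue we normalize against, stay comparable between toxin and vehicle. Validated primers take care of amplification, and two reference genes help with RNA input. Dividing one powder means that the RNA and lipids represent the same tissue, while the wild-type littermates cover toxin effects unrelated to ablation.

But only the ablated stomachs are responding to the loss of their own cells, and we collect them three days after the first dose. Lgr5 is a Wnt target, and gland injury engages Wnt-driven repair. Surviving or newly recruited cells could therefore raise Lgr5 while mature chief cells remain depleted, though labs differ on whether they see this. They would express the receptor too, but cells switching on after the last dose has cleared could escape killing. We don't know how large that rebound is at 24 hours, and neither control group can tell us, since neither has the injury. Lgr5 also marks only a subset of chief cells and is expressed at low levels, so modest induction could mask substantial loss.

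A vehicle-range value could thus mean failed ablation or successful ablation with vigorous repair. If we exclude those mice, we may discard the strongest regenerative responses from one arm alone. Proliferation and inflammation both alter lipids, so that selection could bias the very comparison we care about. Adding chief cell transcripts would help only partly, because injured chief cells can turn those down without dying. And once we have pulverized every corpus, we cannot count cells or repeat the series.

The risk of misclassification is too great to exclude animals on Lgr5 qPCR. Before freezing, we should fix a consistently located strip from every corpus and score chief cell loss blind, using morphology and intrinsic factor staining. We should also keep all animals in the primary analysis, reserving a prespecified histological cutoff for a secondary comparison.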